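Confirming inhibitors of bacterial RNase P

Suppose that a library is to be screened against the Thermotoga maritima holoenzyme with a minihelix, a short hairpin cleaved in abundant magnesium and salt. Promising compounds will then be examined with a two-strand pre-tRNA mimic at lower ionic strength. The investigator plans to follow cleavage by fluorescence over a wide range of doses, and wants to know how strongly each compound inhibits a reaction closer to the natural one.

The customary approach is to retain the screen's DMSO concentration, often 10%, and normalize to vehicle wells, but this conceals any inhibition by the vehicle itself. Although the high-salt minihelix reaction withstands 30% DMSO, the lower-salt mimic reaction is found in everyday use to withstand only about 2%.

Tolerance must therefore be measured again whenever the substrate or buffer changes. Before preparing stocks, record triplicate initial rates without inhibitor under three conditions: no solvent, the DMSO level that the highest dose requires, and 10% PEG 200. Calibrate each with uncleaved and fully cleaved substrate to correct for solvent effects on fluorescence. The solvent-free reaction is the reference and must show unmistakable cleavage.

Retain DMSO if it preserves the reference rate. If it consistently lowers that rate, the alternative is PEG 200, a choice founded on practical use rather than comparative kinetics. Should PEG 200 impair activity or fail to dissolve the compounds, titrate DMSO downward and use stronger stocks. Otherwise, dissolve the compounds in PEG 200, assay at 10%, and continue to include a solvent-free control.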